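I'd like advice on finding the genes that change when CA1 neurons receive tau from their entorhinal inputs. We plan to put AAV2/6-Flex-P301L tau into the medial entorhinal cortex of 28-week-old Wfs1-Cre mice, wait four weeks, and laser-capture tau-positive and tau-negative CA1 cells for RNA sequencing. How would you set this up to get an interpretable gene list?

Most people would trust the driver to route the tau and start optimizing libraries. However, even in Wfs1-Cre mice, injecting at DV −3.7 mm labels the dentate gyrus and leaves CA1 more weakly labeled. Use DV −3.3 (AP −4.85, ML +3.45), which labels CA1 strongly and mostly avoids the dentate.

Try both depths in a few animals first. At four weeks, stain for human tau and probe for human MAPT mRNA, since CA1 also has Cre and can express stray vector. Commit to sequencing when CA1 is labeled, the dentate is mostly clear and few CA1 cells contain that mRNA.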